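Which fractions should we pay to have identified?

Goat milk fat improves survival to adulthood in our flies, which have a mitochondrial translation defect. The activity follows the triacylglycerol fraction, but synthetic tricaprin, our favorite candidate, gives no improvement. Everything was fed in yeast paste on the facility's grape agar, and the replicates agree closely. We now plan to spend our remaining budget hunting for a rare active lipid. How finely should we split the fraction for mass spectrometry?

Best answer: Results like yours can arise when the candidate is inactive, but also when the agar hides its benefit. Grape agar often contains nipagin, an antifungal that can damage mitochondria. Add mild toxicity from a synthetic preparation, and rescue may vanish although the natural fat still works. Your rare lipid might therefore not exist.

Get the recipe first. If it includes nipagin (methylparaben), pour fresh plates with and without it. On both, offer plain paste, tricaprin and the active fraction at unchanged doses to mutants and healthy controls. Begin with five plates of 25 first instars per condition, logging microbes and any excess deaths among healthy animals.

For each agar, compute tricaprin survival minus plain-paste survival. Subtract the nipagin value from the nipagin-free value to estimate masking, with an interval based on plates.

If tricaprin now matches the fraction, postpone the hunt. If it rescues partly, pursue the remainder. If it fails again, check purity, dose, uptake and combinations before fractionating. Support for masking comes from a single mutant, but checking costs little.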